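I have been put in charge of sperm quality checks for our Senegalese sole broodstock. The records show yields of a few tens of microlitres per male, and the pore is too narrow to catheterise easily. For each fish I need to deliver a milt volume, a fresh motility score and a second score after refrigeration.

My instinct is to get clean milt, measure it and then dilute it. But pressing the abdomen also expels urine, and I have no practical way to exclude it. It changes osmolality and pH, apparently activating the sperm early. They would be deteriorating while I measured, and rejecting contaminated drops would waste much of my sample. So the extender has to be waiting inside the syringe.

1. Before touching a fish, I will load a 1 mL syringe with modified Leibovitz at four times the low end of the expected yield, so 120 µL for 30 µL. I will keep it right at the tip and note the reading.
2. I will massage the testes gently and repeatedly, then press along the ducts towards the pore.
3. I will draw each drop into the extender immediately, urine and all, and mix gently. This is what matters most. I will keep the first portion too, which may be the most motile, although support for that is weak.
4. Afterwards I will subtract the preload from the total to get milt volume, checking tiny yields by pipette in a microtube.
5. I will top up until the extender is four times the milt. If I overshoot, I will record total volume divided by milt volume as the dilution factor.
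6. I will hold the tubes over ice, then move them to 4°C.
7. I will activate 1 µL in about 20 µL of seawater and read at 30 seconds, in triplicate, rejecting samples with little or no movement however they look.

Motility will still fall within six hours, so anyone using this sperm should do so early and retest it first. Many stored samples may stop altogether, so I will report the share still motile alongside the motility of those samples.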